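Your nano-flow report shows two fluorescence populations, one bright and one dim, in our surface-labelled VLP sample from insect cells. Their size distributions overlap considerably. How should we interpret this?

Most likely you have two kinds of particle that label differently. Insect cell preparations often contain extracellular vesicles and, if you used baculovirus, budded virions, both of which can overlap VLPs in apparent size. Similar sizes make aggregation unlikely, but brightness alone won't identify the VLPs. If yours are amine-labelled Gag VLPs, they could be the dim population, since vesicles can take most of the dye in HEK293 preparations, though insect cells may differ.

First compare the dim population with unlabelled sample and a dye-only blank. A match to either suggests unlabelled particles or background.

Then stain for your VLP antigen in a second colour. If only one population is positive, purify on an iodixanol gradient, tracking baculovirus by qPCR or VP39, since GP64 also appears on VLPs.

If both are positive, try three to five times more label. Merging peaks suggest incomplete labelling, while a persistent split suggests different surface compositions.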